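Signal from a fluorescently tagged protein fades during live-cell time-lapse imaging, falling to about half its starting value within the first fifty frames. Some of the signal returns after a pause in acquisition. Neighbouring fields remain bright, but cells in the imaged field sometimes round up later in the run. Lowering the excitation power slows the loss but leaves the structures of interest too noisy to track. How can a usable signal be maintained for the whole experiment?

Your best bet is to deliver less total light by imaging less often and collecting emission more efficiently. The pattern suggests photobleaching with phototoxicity, while the recovery reflects reversible dark states or unbleached protein diffusing in.

Start by doubling the frame interval, if tracking allows, and cutting unnecessary z-slices. Use hardware triggering so that illumination occurs only during exposure, and focus with infrared or transmitted light. Try half the power with twice the exposure, provided motion doesn't blur, as this is often gentler.

Recover signal with a high-NA objective, well-matched filters and 2 × 2 binning if resolution permits. Imaging medium without phenol red or riboflavin lowers background, and denoising can make dim frames trackable, though intensities should come from raw data.

To distinguish the causes, bleach a whole cell and pause for a minute. Recovery then indicates dark states, which longer intervals can help, whereas recovery only after partial illumination indicates diffusion. Compare rounding and division with an unilluminated field, aiming for no difference and less than about 20% signal loss.

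If that isn't enough, change the label. mStayGold is much more photostable than most fluorescent proteins, while HaloTag with JF646 or JFX650 allows gentler far-red excitation. On a point-scanning confocal, moving to spinning disk or light sheet can also help considerably.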